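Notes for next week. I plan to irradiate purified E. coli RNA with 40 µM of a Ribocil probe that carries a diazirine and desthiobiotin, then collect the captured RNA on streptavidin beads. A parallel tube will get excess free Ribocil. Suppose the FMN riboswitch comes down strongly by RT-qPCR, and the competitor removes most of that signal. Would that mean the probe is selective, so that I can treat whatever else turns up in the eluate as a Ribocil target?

The usual move is to take competition as proof of selectivity, but it only tells me about the riboswitch. A probe with desthiobiotin already attached can pass that test while capturing substantial unrelated RNA, and this capture needs no Ribocil at all.

So I need pulldowns with the probe, its ligand-free version and DMSO, keeping my 40 µM dose, and RT-qPCR for the riboswitch and two unrelated transcripts. If both compounds recover the unrelated RNA equally, well above DMSO, I have ligand-independent background. If the ligand-free version stays near DMSO, those transcripts show no sign of it.

Finding other targets means sequencing, where the pretagged probe can even miss a real target, as is known at 100 µM without rRNA depletion. For that job I should crosslink a diazirine-alkyne probe, precipitate, click on desthiobiotin azide, precipitate again and capture. That whole workflow should give two- to threefold better selectivity by RT-qPCR, with some background left. I will order the alkyne probe and a matched ligand-free control, and call targets against that control at the same concentration.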